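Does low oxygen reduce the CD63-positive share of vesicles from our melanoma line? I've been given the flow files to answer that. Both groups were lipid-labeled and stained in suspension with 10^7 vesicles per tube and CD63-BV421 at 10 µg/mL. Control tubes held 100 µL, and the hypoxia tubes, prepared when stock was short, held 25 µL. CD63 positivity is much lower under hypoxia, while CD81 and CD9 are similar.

The hypoxia samples were stained in a quarter of the volume. That alone can drop CD63 positivity about fourfold and spare CD81 and CD9, mimicking selective biology. Topping up to 20 µg/mL may not repair it. I'll restain both groups side by side at 25 and 100 µL, with 10^7 and 2.5 × 10^6 vesicles, titrating each marker over 2.5–20 µg/mL against matched isotypes. I'll believe an oxygen effect only if it survives identical conditions where percentages no longer gain from more volume, more antibody or fewer vesicles.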